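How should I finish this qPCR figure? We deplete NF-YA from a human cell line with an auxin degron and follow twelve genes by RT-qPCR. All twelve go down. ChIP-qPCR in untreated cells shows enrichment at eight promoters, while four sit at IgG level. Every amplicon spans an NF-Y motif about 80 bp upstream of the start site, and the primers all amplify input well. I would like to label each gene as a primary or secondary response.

Most people would repeat the pulldown and label anything still negative as secondary. But qPCR only measures what crosslinking and the antibody delivered, so it inherits the same blind spots as ChIP-seq. An occupied site can fail every time. Losses can reach roughly a third and cluster near start sites, though that pattern has narrow support, from yeast. Run some independently established NF-Y sites to gauge your own sensitivity.

Your four genes depend on the factor and have well-placed motifs. Label them "candidate direct, binding unconfirmed", and label the eight "likely direct".

Next, inspect good public NF-Y ChIP tracks from similar cells, which may rescue several. If those are flat too, binding remains possible, and you need a different kind of measurement.

UV footprinting suits NF-Y because its motif contains adjacent pyrimidines. Irradiate cells and naked DNA, perform replicated CPD-seq with promoter capture, and normalize by total dipyrimidine reads. At each motif position on both strands, calculate log2[max(cell, 10)/max(naked, 10)]. A pattern that matches known sites and disappears with auxin supports occupancy. Edit the motif to establish whether it drives expression.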